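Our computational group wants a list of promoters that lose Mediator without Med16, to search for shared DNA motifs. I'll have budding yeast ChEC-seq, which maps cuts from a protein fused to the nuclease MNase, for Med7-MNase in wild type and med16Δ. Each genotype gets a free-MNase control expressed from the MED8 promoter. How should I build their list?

Deleting Med16 raises this control's signal in budding yeast, so dividing by it can fill your list with false losses. First compare depth-scaled control signal at your promoters between genotypes, and Med7-MNase levels by western blot.

If both hold steady, use fusion/control. If fusion abundance changes, try rapid Med16 depletion. If only the control shifts, also calculate log2(upstream/gene-end signal) within each library, using 500 bp windows. This ratio's single-gene reliability is uncertain, so check it across replicates. Send the motif team only promoters where both calculations show a loss.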